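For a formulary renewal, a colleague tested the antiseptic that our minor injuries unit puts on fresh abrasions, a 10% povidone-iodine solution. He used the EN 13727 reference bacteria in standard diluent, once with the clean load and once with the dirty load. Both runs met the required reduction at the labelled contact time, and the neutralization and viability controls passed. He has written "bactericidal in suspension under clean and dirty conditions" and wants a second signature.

Most reviewers would check the controls, recalculate the reductions and sign, and that is the right course here.

Standard loads become misleading when a weak chlorine rinse is being judged for use in exudate. Its performance depends on what the organic matter consists of, probably because protein fragments consume chlorine more readily than intact albumin does. The clean result can then be too favourable and the dirty result too harsh, which is the reason for testing such rinses with peptone plus a little albumin.

His product is 10% povidone-iodine. At that strength it holds a large reserve of iodine, and exchanging one of these loads for another should make no detectable difference. Passing under both conditions fits that expectation. There is no reason to request a repeat in broth.

To finish the review, take log10 of the initial count per millilitre of test mixture and subtract log10 of the survivors per millilitre. Confirm that empty plates are reported using the detection limit, and that the strains, temperature and contact time are stated. His sentence can then be approved as written.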